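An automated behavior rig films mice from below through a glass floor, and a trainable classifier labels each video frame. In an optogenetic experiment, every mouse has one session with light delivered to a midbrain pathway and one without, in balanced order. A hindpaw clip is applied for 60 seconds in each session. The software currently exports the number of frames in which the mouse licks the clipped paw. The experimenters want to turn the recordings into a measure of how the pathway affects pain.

Start with how frames get their labels. Let T be the observed clip time and S the time spent shaking. Suppose a mouse can rarely lick a paw while shaking it. If it licks for a fraction p of the remaining time, licking time is approximately

L = p × (T − S).

Less pain can lower L by lowering p. More pain can also lower L, by raising S enough to outweigh any rise in p. Even a perfect licking detector therefore cannot tell analgesia from an intensified response. The procedure follows from that ambiguity.

1. **Measure S.** Train a shaking label and check it against hand scoring. Extract the start and end of each shaking and licking episode, and report bouts and seconds, where seconds equal frames divided by frame rate. Individual licks are not needed.
2. **Measure beyond the pinch.** Once the clip is gone, controls soon settle, whereas sensitized mice can lick for minutes. Add a fixed window, initially five minutes, and verify in pilots that it covers control recovery.
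3. **Measure without the pinch.** Score a baseline with light alone, since stimulation might itself evoke either behavior.
4. **Interpret jointly.** Prespecify S, L and licking after release. Higher S with persistent licking afterward indicates heightened responding even when L drops. Analgesia requires a decline with no replacement behavior and normal movement.
5. **Combine cautiously.** With O as any overlap, the responding fraction is (S + L − O) / T. Trading a second of licking for a second of shaking leaves it unchanged, so always display S and L with this unvalidated summary.

The premise that the behaviors compete is plausible but has not been directly tested, and evidence for the reversal is sparse. Inspect bout timelines and plot S against L for each mouse. The equation also ignores hypervigilance, so score jumps, escape attempts and open-field behavior. Finally, verify the direction with another sustained stimulus, such as mustard oil, remembering that heat and formalin tests may stay unchanged despite a real effect.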